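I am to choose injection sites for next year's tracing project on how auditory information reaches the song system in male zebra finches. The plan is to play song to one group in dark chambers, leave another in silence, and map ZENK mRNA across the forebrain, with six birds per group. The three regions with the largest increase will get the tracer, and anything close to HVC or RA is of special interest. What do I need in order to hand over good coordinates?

The tracing depends on those sites responding to sound, and a ranking of song minus silence won't establish that. Playback can set finches hopping in total darkness. Hopping induces ZENK lateral to HVC and RA and around the anterior song nuclei, even without hearing or vision. My most attractive targets could be movement areas, so I need to rank regions using birds that listened without moving.

1. I'll first film about eight birds under infrared through matched 30-minute periods of silence and our song, and have movements counted blind. If they move equally in both, I can match or adjust for movement.

2. If song changes movement and a fraction p stay still, I'll need about 6/p listeners, or twelve if half stay still. Half or more may hop, but that estimate is only a passing observation from one setup, so our pilot sets the order. I need six still controls too.

3. There is no established cutoff for stillness. I'll write down my own and hold both groups to it.

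4. During their normal waking hours, the birds will settle in darkness for 2–3 hours, then get 30 minutes of song or silence with the lights still off. I'll film every bird.

5. I'll score the footage before seeing any sections, then compare awake, still listeners with awake, still controls. Movers get a separate analysis. My report should mention that this selection may favor less responsive birds.

6. I won't just strike known movement areas from the candidates, because parts of the posterior lateral nidopallium and adjacent ventral mesopallium respond to hearing as well.

7. If a tempting site appears only in movers, it needs a movement-only group first. Thirty minutes in a wheel at about 20 rpm, in darkness without playback, is workable, though hop and wheel sounds activate auditory areas unless the birds are deafened.

I'll hand over coordinates only for regions where still listeners exceed still controls.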